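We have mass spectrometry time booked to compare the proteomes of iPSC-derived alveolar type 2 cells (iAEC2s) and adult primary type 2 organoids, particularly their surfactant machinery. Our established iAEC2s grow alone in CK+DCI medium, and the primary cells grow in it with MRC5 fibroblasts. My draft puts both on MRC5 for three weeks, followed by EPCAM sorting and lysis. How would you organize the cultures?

Leave the fibroblasts out of your benchmark iAEC2s. Within a week, MRC5 cells lower their SFTPC and NKX2-1 and move some into a KRT17-positive transitional state. The epithelial cells themselves change, so EPCAM sorting cannot undo it, and a mass spectrometer would inherit the problem just as a sequencer would. You could mistake a feeder response for poor surfactant production.

Work backward from one lysis day, aiming for similar confluence:

1. At 21 days before lysis, seed 5,000 primary cells with 50,000 MRC5 per insert, and leave them unpassaged.
2. At seven days before, plate iAEC2s alone at 400 cells/µL of Matrigel. They fill out roughly three times sooner, and prolonged culture raises KRT8 and KRT17.
3. Feed both CK+DCI every other day.
4. Sort live EPCAM-positive cells from both, adding uncultured donor cells if yield permits.

State that feeders and culture length differ between groups. Evidence for the feeder effect is limited to one iPSC line, fibroblast line and medium, so check SFTPC and KRT17 after a pilot week with and without MRC5.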